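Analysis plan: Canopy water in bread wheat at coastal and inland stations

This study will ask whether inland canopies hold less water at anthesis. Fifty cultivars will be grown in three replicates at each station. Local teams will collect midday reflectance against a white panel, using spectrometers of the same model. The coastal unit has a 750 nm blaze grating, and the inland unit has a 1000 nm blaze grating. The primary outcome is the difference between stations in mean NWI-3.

Because different gratings can displace this index even after panel referencing, both units will first view the same wet and dry plots simultaneously, with matched geometry and processing. No established correction value exists.

We will graph coastal-minus-inland instrument differences against pair averages. A constant difference will be added to inland readings, whereas a trend will require Deming regression. Corrected differences must center on zero in withheld plots from another day. The station contrast will be interpreted only if it exceeds the combined sampling and calibration uncertainty.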